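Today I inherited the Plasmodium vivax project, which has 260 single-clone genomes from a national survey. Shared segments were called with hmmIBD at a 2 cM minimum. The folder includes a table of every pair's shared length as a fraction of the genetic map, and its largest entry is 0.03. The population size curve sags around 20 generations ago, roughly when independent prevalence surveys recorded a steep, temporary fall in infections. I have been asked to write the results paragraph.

A sag at that position makes me think of immediate family. Segments whose common ancestor lived under 1.5 generations ago can help create one in IBDNe, however good the caller. Deleting them greatly reduces it in simulations, but field segments carry no dates, which leaves only rough pruning by relatedness. A 4 cM minimum would keep those long segments and weaken my older estimates.

Do I have any such pairs? Clones would share nearly everything, and siblings often share a quarter to half. My closest pair shares 3 percent. That cause is absent, so I have nothing to prune.

I will keep all 260 genomes and the 2 cM minimum, and plot the curve with its bootstrap intervals. I will describe the sag as consistent with the contraction that the surveys independently recorded, keeping the timing approximate because generation time is uncertain.

Labs have had mixed results with these curves, and vivax needs its own benchmark. I will include the routine check that our settings recover a smooth simulated history, which anyone reusing them should repeat.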